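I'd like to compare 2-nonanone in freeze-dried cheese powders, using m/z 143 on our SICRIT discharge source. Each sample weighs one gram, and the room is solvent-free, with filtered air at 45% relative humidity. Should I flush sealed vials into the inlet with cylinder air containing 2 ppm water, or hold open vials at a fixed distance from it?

Most people would fear background vapours, but your clean room largely answers that. What matters is that your choice also feeds the reaction that makes the ions. Change a reactive mixture and it may modify its target in unplanned ways. Proteins made in cell lysate, for example, can acquire phosphates that distort a later degradation assay.

Your ketone could be altered by being broken, so that a rich powder seems depleted.

Very dry air can leave this source transferring protons from m/z 29, probably N₂H⁺, rather than making NO⁺ adducts. Smaller ketones fragment almost entirely, as if collision energy were applied. I suspect yours would too.

Choose open vials, since room moisture usually keeps ionisation soft. First confirm water clusters at 37 and 55 in a blank, and check that pure 2-nonanone gives mainly 143 and its hydrate. Keep humidity steady between samples.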